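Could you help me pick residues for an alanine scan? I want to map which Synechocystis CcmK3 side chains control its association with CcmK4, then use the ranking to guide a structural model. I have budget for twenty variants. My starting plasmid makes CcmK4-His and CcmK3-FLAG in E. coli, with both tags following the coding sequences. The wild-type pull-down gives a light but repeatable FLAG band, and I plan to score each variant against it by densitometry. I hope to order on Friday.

The usual route is to mutate the plasmid you already have, but your faint starting band would make mild and severe defects look alike. C-terminally tagged CcmK4 appears to undergo proteolysis, its recovery falls alongside CcmK3, and same-end tags weaken this pair's signal.

1. Before ordering, move His to the N-terminus of CcmK4 and keep FLAG on the C-terminus of CcmK3.
2. Express the old and new parents beside a control making both His-tagged and FLAG-tagged CcmK4. Give each gene its own T7 promoter and terminator, and induce at 37°C with 0.2 mM IPTG for three to four hours.
3. Look for abundant, intact bait and a clear partner band weaker than the control. The improvement is known only qualitatively, so confirm your usable range with a dilution series.
4. Build the twenty variants on that parent, choosing side chains predicted to contact neighbouring subunits.
5. Verify expression and bait recovery before ranking each one. Aggregating CcmK3 can deplete CcmK4, and a lane without bait should not become a contact in your model.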